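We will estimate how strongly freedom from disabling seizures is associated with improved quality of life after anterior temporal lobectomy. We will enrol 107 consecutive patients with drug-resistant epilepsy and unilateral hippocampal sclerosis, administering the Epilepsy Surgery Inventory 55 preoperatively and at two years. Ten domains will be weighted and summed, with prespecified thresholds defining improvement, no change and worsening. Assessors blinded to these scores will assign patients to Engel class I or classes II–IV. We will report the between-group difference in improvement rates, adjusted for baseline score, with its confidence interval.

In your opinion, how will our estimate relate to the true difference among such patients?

The first consideration is how auras are classified. Engel class I means freedom from disabling seizures and includes patients with only nondisabling auras, so the grouping matches the question. Suppose, roughly, that a fifth of class I patients have auras and improve 20 percentage points less often than the rest. The class I improvement rate would then be four points below that of completely seizure-free patients. This is too little to create or hide a substantial association, and it is not bias for the stated comparison.

The scale could also saturate, since patients starting near its maximum cannot cross the improvement threshold. Surgical candidates with drug-resistant epilepsy generally start well below that ceiling, however, and the weighted total saturates less readily than individual domains. Baseline adjustment addresses unequal starting scores and regression to the mean. Two years is also long enough for most postoperative recovery and much of the social benefit to appear.

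Sampling error is likely to exceed either effect. Roughly 70% reaching class I would give groups of about 75 and 32. Illustrative improvement rates of 70% and 35% give a standard error near 10 points and a 95% interval of about ±20 points.

The estimate should therefore be approximately unbiased for the true baseline-adjusted difference among such patients, assuming reasonably complete follow-up. It will most likely favour class I, with an interval wide enough to leave the magnitude approximate. It measures the association with freedom from disabling seizures, as intended.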